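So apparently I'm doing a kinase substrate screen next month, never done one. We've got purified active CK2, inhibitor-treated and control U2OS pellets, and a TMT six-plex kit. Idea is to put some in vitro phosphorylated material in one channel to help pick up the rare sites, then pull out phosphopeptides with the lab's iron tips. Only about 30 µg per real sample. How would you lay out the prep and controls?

I'd label before enriching and use a modest CK2-treated boost channel. Put the boost in 126, leave 127 empty, and use the other four for two controls and two treated samples. Run a second plex with swapped assignments to reach four biological replicates per condition.

Make the boost from spare lysate. Treat it with lambda phosphatase, heat-inactivate with EDTA, and buffer-exchange. Incubate about 200 µg with CK2, 1 mM ATP and 10 mM magnesium chloride at 30 °C for an hour or two. Keep a matched no-kinase aliquot and compare the two in a separate pilot to establish which sites CK2 adds.

Lyse the real samples under denaturing conditions with phosphatase inhibitors. Clean everything by SP3 or precipitation, particularly the boost, because ATP competes for the iron. Digest, label, check incorporation, quench and pool, starting with a boost about five times one sample. Desalt, save 5% for protein normalization, and check the tips' capacity. Assuming they're Fe-NTA, load in aqueous 0.5% acetic acid (about pH 3), because TMT-labeled phosphopeptides can slip through in stronger buffers that suit unlabeled ones. Wash with 1% TFA in 80% acetonitrile, then 0.5% acetic acid, and keep the flow-through. Tips vary, so first compare this with the lab's usual buffer on spare labeled digest.

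Use narrow isolation or SPS-MS3, and filter on reporter signal in the real channels, since the boost can produce identifications you can't quantify. If ratios are noisy, reduce it. Your best candidates are added by CK2 in vitro, fall with inhibitor, and have an acidic residue at +3. Before starting, confirm inhibition by blotting for Akt pS129.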